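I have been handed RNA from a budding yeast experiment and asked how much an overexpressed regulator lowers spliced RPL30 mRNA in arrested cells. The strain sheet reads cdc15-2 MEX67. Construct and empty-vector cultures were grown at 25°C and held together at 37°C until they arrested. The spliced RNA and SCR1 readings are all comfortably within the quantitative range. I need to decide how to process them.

The temperature-sensitive allele here is cdc15-2, which stops mitotic exit and leaves mRNA export running. With mex67-5, I would worry about the nuclear exosome consuming retained transcript and concealing repression, and I would want an rrp6Δ background. These cells have normal Mex67 and a readily measured control, so I need no new strain. I will normalise spliced RNA to SCR1 and report one minus construct over empty vector. Accounts of that masking effect conflict, so anyone extending this to an export mutant should check their own vector control first.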